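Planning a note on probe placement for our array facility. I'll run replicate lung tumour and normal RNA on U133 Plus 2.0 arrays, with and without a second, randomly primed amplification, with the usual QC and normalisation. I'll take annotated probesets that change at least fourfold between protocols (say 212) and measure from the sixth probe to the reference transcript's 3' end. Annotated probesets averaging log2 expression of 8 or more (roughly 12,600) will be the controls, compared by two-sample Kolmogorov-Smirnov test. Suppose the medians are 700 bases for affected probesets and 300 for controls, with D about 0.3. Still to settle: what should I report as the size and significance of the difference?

Let's ride along with one transcript. It is first copied from its poly(A) tail, so its 3' end is best represented. In the second round, random primers land inside the antisense RNA, and the new copy loses whatever lay upstream of the priming site. Sequence far from the tail therefore tends to vanish before hybridisation, making longer distances among affected probesets just what we'd expect.

Could our controls manufacture the gap? Requiring bright signal favours probes near the tail. However, brightness depends heavily on abundance and probe affinity, and affected probesets also need decent signal in one protocol to change fourfold. Selection could shift the estimate, but is unlikely to supply 400 bases. Our transcript might also end somewhere other than its reference does, which blurs individual distances and makes 700 bases a poor physical cutoff.

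For significance, the effective sample size is 212 × 12,600 / 12,812, or about 208. That gives p ≈ 2 exp(−2 × 208 × 0.3²), roughly 10⁻¹⁶. Probesets sharing a gene make this optimistic, but even halving the effective size leaves roughly 10⁻⁸.

We should report that affected probesets lie about 400 bases farther from the annotated 3' end than well-expressed controls (medians 700 versus 300), with D ≈ 0.3 and nominal p of roughly 10⁻¹⁶. We'll remove any affected probesets from the controls and calculate the final p from the unrounded D.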